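When does a result merely repeat the rule that produced it? Consider an antibody whose inhibition of many viral strains levels off at 40%. If we insist on 50%, we call all those strains resistant. We then report a narrow antibody, although our threshold has hidden much of its real activity.

Or consider fly geneticists who keep only mutants with a deletion visible by PCR. They miss lines that give normal bands yet lack detectable protein, perhaps through a tiny regulatory change elsewhere. Every mutant they keep has an obvious deletion, naturally. Both groups have removed the exceptions before looking for a pattern.

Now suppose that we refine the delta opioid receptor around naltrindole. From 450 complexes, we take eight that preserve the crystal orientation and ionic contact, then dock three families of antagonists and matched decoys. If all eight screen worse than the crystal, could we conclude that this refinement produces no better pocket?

We too have excluded the exceptions in advance. Orientation is our 50% threshold, the ionic contact is our PCR band, and 442 pockets remain unexamined. We could conclude only that these eight lose. Near-native models sometimes do, perhaps because refinement favours the ligand's own family. Meanwhile, a flipped ligand can leave a pocket that beats the crystal, probably by suiting a different family, though such winners aren't known to be common.

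You cannot read screening quality from the pose. Go back, keep roughly 25 complexes on docking and protein-quality scores alone, and cluster them by interaction fingerprint, the record of which residues make which contacts. Test every cluster's leader, including lone outliers, and examine recovery by family. Keep the crystal if it still wins, and otherwise confirm the challenger on fresh actives.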